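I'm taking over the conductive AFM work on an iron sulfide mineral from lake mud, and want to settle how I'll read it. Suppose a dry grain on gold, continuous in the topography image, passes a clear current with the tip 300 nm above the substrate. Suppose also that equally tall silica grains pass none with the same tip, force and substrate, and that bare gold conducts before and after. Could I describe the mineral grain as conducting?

The tip would be 300 nm above the gold, and an insulator at that very height would be silent. Those two facts make the reading straightforward.

The time to worry is when the tip sits close to a conducting substrate. Within about 20 nm, some microscopes give current on insulating and conducting particles alike. That range isn't the same in every lab and can be much narrower, which is why it needs checking locally. My grain would be some fifteen times higher, and the silica would already supply the local check, so I wouldn't be relying on height alone.

The bare-gold readings would rule out a dead tip as the reason for the silica's silence. The continuous outline would tell me that I was probing one piece of mineral. Mapping an exact cutoff with a series of smaller particles would add nothing to a qualitative answer about this grain.

Given those readings, I'll put the tip height and silica curves alongside the result and describe the grain as conducting.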